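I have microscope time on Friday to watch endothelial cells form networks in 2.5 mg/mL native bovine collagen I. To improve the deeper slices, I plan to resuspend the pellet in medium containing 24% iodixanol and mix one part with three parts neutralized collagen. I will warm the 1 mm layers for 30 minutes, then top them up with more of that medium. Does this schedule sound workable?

Resuspend that pellet in ordinary medium instead. Your suspension would carry 6% iodixanol into the collagen, and half that much can stop it gelling by holding back fibril formation until the additive is removed.

Let the iodixanol-free layers firm up at 37°C for 30–60 minutes. Once they no longer flow, apply your 24% medium, made isotonic. Swap it two or three times, allowing around an hour each, and image without rinsing. Rehearse on a spare gel before Friday and see that it stays solid throughout, because how assembled collagen responds to this soak is still untested.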